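When an endpoint is puzzling, should one look later or earlier? Insect larvae reared on two moist feeds may differ greatly in weight although the feeds are equally warm at harvest. One feed may have overheated days before and since cooled. Only readings taken along the way reveal that difference.

In manganese MRI of the mouse brain, a distant target may look faint a day after injection, inviting a longer wait. Yet it may already have brightened and faded, probably because the tracer arrives quickly and is then cleared. Both problems call for earlier observation.

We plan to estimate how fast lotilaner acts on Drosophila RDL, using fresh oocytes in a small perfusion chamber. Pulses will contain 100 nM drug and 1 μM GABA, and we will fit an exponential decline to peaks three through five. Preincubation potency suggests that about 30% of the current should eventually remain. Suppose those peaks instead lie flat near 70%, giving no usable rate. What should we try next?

The fitted window opens well after the process starts, so a rapid change can be finished before the first point. Pulses one and two correspond to the unmonitored days of rearing and the hours before the scan. Merely adding later pulses would leave that gap, along with the assumption that current only falls.

For lotilaner that assumption is wrong. The first peak rises to about 130% of control, and the second through fifth hold near 70%. Slow binding alone cannot explain this, and the mechanism remains untested.

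Drop the exponential and examine the opening pulses. In unexposed cells, follow five 30-second control pulses at one-minute intervals with co-applications, reporting each peak and end current relative to the last control. Use fipronil to confirm that the rig detects first-pulse inhibition. Measure potency in other cells, with 75 seconds of preincubation and GABA near EC50.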